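Fewer visible organoids might seem to mean fewer progenitors. But when mammary cells are grown singly in gel, some make clones too small to see, and their apparently empty wells give colonies on replating. A difference in clone size passes for a difference in frequency. More generally, a fixed detection limit converts "less of it" into "none of it" for one class of cases.

**Worked case.**

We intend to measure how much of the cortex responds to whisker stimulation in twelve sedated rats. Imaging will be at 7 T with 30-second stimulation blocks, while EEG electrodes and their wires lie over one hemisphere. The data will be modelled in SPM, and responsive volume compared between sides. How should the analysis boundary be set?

The outcome is a count, and whatever sets the boundary decides what can be counted. If admission depends on signal strength, weak members go missing even when they function normally. SPM's default admits only voxels above 80% of global mean intensity. Dim cortex would be the apparently empty well, and a brightness difference would pass for a smaller responsive area. Unlike a small clone, however, the dimness could come from our own apparatus.

Human EEG equipment, probably through its cables, can darken cortex enough that SPM never tests it. Treat this as a suspicion in rats. Compare each default mask with the anatomy, and look beneath the wires in each mean image. If tissue with signal falls outside, draw an explicit brain mask and lower the intensity threshold as well, since it otherwise still applies. Confirm matched coverage and compare temporal signal-to-noise on both sides before counting responsive voxels.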